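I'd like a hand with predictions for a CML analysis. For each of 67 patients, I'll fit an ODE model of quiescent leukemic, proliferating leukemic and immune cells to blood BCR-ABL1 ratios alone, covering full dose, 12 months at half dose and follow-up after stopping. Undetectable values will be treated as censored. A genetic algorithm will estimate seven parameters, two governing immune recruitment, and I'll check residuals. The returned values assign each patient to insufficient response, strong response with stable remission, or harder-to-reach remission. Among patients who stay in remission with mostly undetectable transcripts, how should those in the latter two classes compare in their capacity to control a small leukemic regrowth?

In the model, the two classes differ in how immune recruitment responds to leukemic burden, so separating them requires data on that response. The initial decline mainly constrains drug effect and leukemic cell kinetics. Dose reduction and stopping can reveal immune control, but only if transcripts are measurable as they rise, plateau or fall.

In these patients, most later values say only that the burden stayed below the detection limit. Censoring handles that correctly, but very different recruitment parameters will fit equally well, as may near-eradication with little immune control. The genetic algorithm will still return one parameter set, and its residuals can look excellent, while another run could put the same patient in another class.

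Profile the likelihood for both recruitment parameters, refit from many seeds, and simulate a small regrowth across all acceptable fits. Keep a classification only where those fits agree.

You therefore cannot predict from these labels that either group controls regrowth better. For patients with mostly undetectable transcripts, that capacity will usually remain undetermined.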